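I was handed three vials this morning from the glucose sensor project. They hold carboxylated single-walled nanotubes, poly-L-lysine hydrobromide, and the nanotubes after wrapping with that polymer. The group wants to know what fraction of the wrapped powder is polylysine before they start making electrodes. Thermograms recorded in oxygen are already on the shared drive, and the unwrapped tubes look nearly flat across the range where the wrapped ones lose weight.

Most people would subtract the bare-tube loss and call the rest polylysine. But polyamine-coated tubes can apparently burn along with their coating, making that answer perhaps two or three times too high. I'll wash and dry the wrapped powder, then get CHN nitrogen mass percentages for all three vials. Polymer wt% is 100 × (N_wrapped − N_bare)/(N_polymer − N_bare), assuming binding leaves the polymer's composition unchanged. I don't know that polylysine triggers early burning, so I'll look for thermal loss well beyond that loading plus the blank's share.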